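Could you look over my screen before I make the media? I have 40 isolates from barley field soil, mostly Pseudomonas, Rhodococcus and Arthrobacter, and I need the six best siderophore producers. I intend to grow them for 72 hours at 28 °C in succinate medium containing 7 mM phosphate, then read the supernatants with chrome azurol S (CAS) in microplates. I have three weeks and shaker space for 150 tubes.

The most valuable change is to grow every isolate on more than one carbon source. Succinate suits many pseudomonads, but it can leave an excellent producer looking blank. Glucose does the same to certain other strains, and genus is not a dependable guide. No recipe is established as best for everything, so let your own isolates decide.

1. Raise precultures in rich broth and wash them three times with saline. Inoculate M9-type medium with no iron added.

2. Set up one tube per isolate with 20 mM glucose and another with succinate, where 30 mM supplies equal carbon. You also have room for a third with 5 mM benzoate.

3. Use full phosphate, about 70 mM, and duplicate several isolates at your 7 mM. The lower level reduces CAS interference, but you could lose up to about two thirds of the titer. Record biomass and final pH, because weaker buffering may explain part of any loss. Stay with full strength if it gives more.

4. Collect supernatant on days 3, 5 and 9 to catch both early peaks and slow starters.

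5. Mix one part full-phosphate supernatant with four parts water, and treat the medium blank identically. Make desferrioxamine B standards in equally diluted medium, and verify that this medium behaves like water with CAS. Dilute further if readings exceed the linear range. Fall back on low phosphate if dilution hides weak producers.

6. Add reagent and read at 630 nm once the signal stops changing. Convert (blank − sample)/blank through the standard curve and multiply by the dilution.

7. Choose your six by the highest titer each reaches in any condition. The assay is semiquantitative, so small gaps are ties.

Spot the collection on CAS agar too. Any isolate that grows poorly in liquid, or forms a halo despite a negative supernatant, deserves another medium before you drop it.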